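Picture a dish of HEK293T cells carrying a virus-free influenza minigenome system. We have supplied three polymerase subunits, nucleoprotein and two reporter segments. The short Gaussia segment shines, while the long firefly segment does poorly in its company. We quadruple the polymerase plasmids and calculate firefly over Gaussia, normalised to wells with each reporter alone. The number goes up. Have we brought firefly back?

We cannot tell yet. Raising polymerase without nucleoprotein can depress expression, particularly of the long reporter. If firefly alone falls, our denominator shrinks, and the ratio can rise while the cells give less light. So compare raw firefly in the two-reporter wells with baseline, and call it rescue only if it increases. To get that increase, try raising polymerase and nucleoprotein in proportion, at constant total DNA, even if extra nucleoprotein did nothing before. This expectation rests on one system, so check it at your own doses.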